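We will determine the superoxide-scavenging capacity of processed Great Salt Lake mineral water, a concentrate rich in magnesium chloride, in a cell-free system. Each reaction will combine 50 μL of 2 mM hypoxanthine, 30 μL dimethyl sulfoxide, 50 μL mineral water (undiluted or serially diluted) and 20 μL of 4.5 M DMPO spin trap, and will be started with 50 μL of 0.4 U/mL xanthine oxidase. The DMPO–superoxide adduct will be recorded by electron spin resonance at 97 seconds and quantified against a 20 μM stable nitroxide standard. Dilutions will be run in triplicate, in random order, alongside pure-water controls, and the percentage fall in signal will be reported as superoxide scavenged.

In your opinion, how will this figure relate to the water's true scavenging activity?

I notice that the signal depends on how much superoxide is made, trapped and detected, as well as how much is scavenged. A magnesium chloride concentrate of this kind is roughly 2 to 4 M, and it makes up a quarter of the reaction. That puts the enzyme in roughly 0.5 to 1 M magnesium chloride, at an ionic strength of 1.5 to 3 M, with no buffer specified.

Could that slow xanthine oxidase enough to matter? So much salt, with any accompanying pH shift, could readily cut turnover substantially, and halving production would read as about 50% scavenging. Pure-water controls cannot reveal this, and dilution would relieve it, producing a convincing dose response. Meanwhile, magnesium and chloride are essentially redox-inert towards superoxide. Trace transition metals might remove some, but the bulk salt offers little competition to 450 mM DMPO.

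I also consider that conductive samples absorb microwaves and reduce spectrometer sensitivity. This would add to the apparent scavenging unless the nitroxide standard is measured in matching brine.

I expect the figure to overstate true scavenging, especially at the highest concentrations, where it could be mostly artefact. The size of the error needs a test. I would buffer the reactions, check their pH, and measure urate formation near 295 nm at each dilution, alongside matched pure magnesium chloride and a salt-matched nitroxide standard. Only signal loss beyond that explained by slower turnover and reduced sensitivity is a candidate for scavenging, ideally confirmed with a non-enzymatic superoxide source.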